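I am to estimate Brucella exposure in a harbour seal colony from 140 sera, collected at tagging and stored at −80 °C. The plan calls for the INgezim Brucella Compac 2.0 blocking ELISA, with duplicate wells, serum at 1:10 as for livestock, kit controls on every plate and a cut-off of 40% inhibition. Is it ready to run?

The kit needs no anti-seal conjugate, so it will certainly give me numbers. But it infers antibody from a loss of signal, and the rule for how much loss counts was set in other animals. In any test built that way, whatever gets in the way of the detecting reagent is scored as the thing being sought. Unfamiliar samples may bring more of that interference, especially when concentrated.

Here, anything in seal serum that hinders the kit's antibody would make an unexposed seal look exposed, and I would overstate prevalence. That happens in dolphins, probably through nonspecific or cross-reactive blocking. With this kit, nearly a quarter of brucellosis-free dolphins read positive at 1:5, and about 7% at 1:10. Their provisional setting is 1:20, which clears the false positives and keeps the confirmed cases, whereas 1:40 starts to miss them.

For seals that is only grounds for suspicion, and I can't simply borrow 1:20 either. Before the survey, I need sera from culture-confirmed seals, plus dozens from seals under human care with no wild contact, no compatible illness and earlier negative serology. I'll run both panels in duplicate at 1:5, 1:10, 1:20 and 1:40. Among the dilutions giving no false positives, I'll take the one that detects the most confirmed cases.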